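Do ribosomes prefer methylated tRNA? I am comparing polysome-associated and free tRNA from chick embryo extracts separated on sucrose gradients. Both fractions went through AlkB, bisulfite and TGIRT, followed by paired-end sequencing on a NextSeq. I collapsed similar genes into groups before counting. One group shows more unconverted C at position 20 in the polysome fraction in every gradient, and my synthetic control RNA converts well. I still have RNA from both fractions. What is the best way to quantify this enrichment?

A C in a bisulfite read does not always come from a cytosine. TGIRT often inserts G opposite certain modified uridines, notably probable acp3U at 20, 20a and 20b, so the read shows C. AlkB leaves this modification intact. If your group contains both C20 and U20 genes, a greater share of U20 transcripts on polysomes could produce your result without any methylation. An unmodified control RNA cannot test this, and repeated gradients would all agree.

Work through the following for each fraction.

1. Look up position 20 in every expressed member. If all encode C, this explanation is ruled out.
2. For a mixed group, make untreated and AlkB-only libraries from the remaining RNA under the same reverse transcription conditions.
3. Sort reads by other sequence differences. Sorting on position 20 would put the miscalls among the C20 genes. Use the AlkB-only reads to obtain f, the share of C20 transcripts.
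4. Measure e, the proportion of U20 reads showing C without bisulfite. Mismatches that survive AlkB suggest acp3U, whereas AlkB-sensitive mismatches in C20 members suggest m3C. If sorting is impossible, examine groups with only U20 as a rough guide.
5. Compare C/(C+T) with f·m + (1−f)·e, where m is the conversion-resistant fraction of C20 transcripts. As a purely arithmetical example, f = 0.4 and e = 0.5 give 30% retention when m is zero. Dividing by f to undo dilution would turn that into a fictitious 75%.
6. Accept m5C only if independently identified C20 reads retain C, or retention clearly exceeds (1−f)·e. Check that nearby cytosines convert, and remember that 20 is not among the usual sites, such as 34, 38, 48–50 and 72.

If the site passes, compare m between fractions within each gradient. If it fails, drop the methylation claim and report probable misincorporation at a modified uridine. Sequencing only suggests acp3U, so naming it firmly would take an independent method such as mass spectrometry.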